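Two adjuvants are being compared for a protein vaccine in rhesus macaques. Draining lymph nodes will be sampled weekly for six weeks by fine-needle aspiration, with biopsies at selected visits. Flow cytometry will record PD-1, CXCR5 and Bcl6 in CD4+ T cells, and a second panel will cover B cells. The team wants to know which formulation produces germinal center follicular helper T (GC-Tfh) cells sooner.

Before scoring GC-Tfh cells at any visit, we will require both evidence of GCs and Bcl6 mean fluorescence in PD-1^hi CXCR5^hi cells clearly above that of intermediate PD-1+ CXCR5+ cells. GC B cell counts and available histology will supply that evidence, and gates will stay fixed. In mouse influenza, the high gate fills before GCs exist and gains much more Bcl6 as they mature, so counting positive cells could reward an adjuvant for priming alone. Laboratories disagree, and macaques may differ, so a pilot must check Bcl6 against GC kinetics here.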